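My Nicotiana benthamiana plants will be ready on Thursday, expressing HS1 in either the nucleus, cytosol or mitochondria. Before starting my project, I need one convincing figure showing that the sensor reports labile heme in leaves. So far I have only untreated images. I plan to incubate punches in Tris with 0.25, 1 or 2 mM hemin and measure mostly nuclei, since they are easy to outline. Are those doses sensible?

Even 2 mM hemin may do nothing detectable without surfactant, including in the cytosol, probably because it enters leaves poorly. Adding surfactant is an untested fix. Base your figure on endogenous synthesis, and measure cytosol and mitochondria, because nuclei respond very little even to that.

On Thursday, take punches from equally aged leaves. Increase heme by giving 0, 0.5, 1 or 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, in darkness. Decrease it in separate punches with 0, 125, 250 or 500 µM gabaculine, raising the dose later if required. Keep one hemin treatment and its vehicle beside these, since reports are mixed and you should see how your material behaves.

Image after 24 hours. Divide each region's summed EGFP by its summed mKATE2 and plot that relative to the same compartment's mock.

A convincing figure shows the ratio going down with ALA and up with gabaculine, plus a panel showing that baseline ratios do not depend on expression. With those results, a flat hemin response does not count against your sensor.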